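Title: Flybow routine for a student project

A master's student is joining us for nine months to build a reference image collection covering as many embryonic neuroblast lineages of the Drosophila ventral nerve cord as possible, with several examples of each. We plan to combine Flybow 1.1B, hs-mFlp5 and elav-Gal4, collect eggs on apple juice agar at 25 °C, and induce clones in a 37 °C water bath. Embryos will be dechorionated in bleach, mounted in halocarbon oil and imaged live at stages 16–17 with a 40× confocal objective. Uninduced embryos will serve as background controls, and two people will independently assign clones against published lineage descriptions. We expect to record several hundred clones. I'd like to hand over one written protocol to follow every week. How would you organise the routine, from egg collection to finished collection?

Several hundred well-imaged, consistently identified clones could still make a poor collection if they repeatedly represented the same lineages, or only fragments of them.

Some risks are manageable as the plan stands. Uninduced embryos will reveal heat-independent switching, and crowded clones can be excluded during assignment. Bleach and halocarbon oil are compatible with live imaging, while twitching at stage 17 causes visible blur rather than hidden error. The elav driver favours neurons, so glial progeny will be represented unreliably, but most lineages contain neurons and remain accessible.

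The less visible problem is the age at heat shock. Neuroblasts delaminate in successive waves across roughly stages 8 to 11 and then divide on different schedules. Recombination marks only the affected cell and its subsequent descendants. An early event can capture a whole lineage, whereas a later one captures its younger portion or just a few neurons. Recombinase also takes time to accumulate, and very young embryos tolerate heat poorly. A single weekly timing would therefore risk favouring certain lineages and truncating others. Neither the background controls nor agreement between assessors would reveal what had never been labelled, and more clones would repeat the same bias.

The recommended routine is one written protocol with two additions. First, it should rotate the induction age, using one-hour egg collections shocked at roughly three, four, five, six and seven hours after laying, with the pulse adjusted initially to give sparse clones. Each batch is then aged to stage 16 or early 17, dechorionated, mounted, imaged and independently assigned as planned. Second, the student should keep a running table of lineage, induction age and apparent completeness, reviewing it monthly to direct later collections towards the windows that fill gaps. The collection is finished when each attainable lineage has several good examples and further timings add little, with partial clones and missing lineages identified. Timing is very likely to affect coverage, although the best windows must be found from the early batches.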